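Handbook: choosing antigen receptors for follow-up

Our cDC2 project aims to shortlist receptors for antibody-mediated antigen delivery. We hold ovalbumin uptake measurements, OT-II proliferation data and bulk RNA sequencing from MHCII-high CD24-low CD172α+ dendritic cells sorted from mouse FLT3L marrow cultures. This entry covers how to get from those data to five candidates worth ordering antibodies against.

Such data arise from a mixed sort, in which CD115+ CX3CR1+ DC-lineage precursors can supply about half the cells. They contribute heavy uptake and macrophage-like transcripts, while cDC2s do most of the priming. Ranking receptors from the pooled data may therefore direct antigen to cells that prime poorly.

1. Relabel existing samples "cDC2-gated cells", because their signals cannot be assigned to cDC2s.
2. Sort fresh cultures before ordering anything. Within the original gate, collect CD115− CX3CR1− cDC2s and double-positive precursors. Work cold to retain CD115, and set boundaries with fluorescence-minus-one controls. Zbtb46 cannot substitute, since both populations express it.
3. Divide the cDC2s by CD83, since mature positive and immature negative cells may carry different receptors.
4. Repeat expression, uptake and priming measurements on each fraction to learn which cells supply each signal. Record frequencies too, as the estimate above has only one laboratory behind it.
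5. Shortlist receptors expressed by the double-negative cells, even if their uptake is modest. Validate tissue expression separately, because these precursors have no established counterpart in vivo.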